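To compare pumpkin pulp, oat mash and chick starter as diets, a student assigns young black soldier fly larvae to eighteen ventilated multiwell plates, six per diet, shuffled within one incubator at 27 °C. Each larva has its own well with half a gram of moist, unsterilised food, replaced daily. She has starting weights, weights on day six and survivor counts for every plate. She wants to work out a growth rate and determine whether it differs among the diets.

Begin with what sets a larva's growth, chiefly its food and the temperature around it. In kilograms of wet feed, microbes and larvae can produce heat faster than it escapes. Diets then follow different temperature histories, even if they end alike, and core records are needed before growth can be credited to nutrition.

Heat production scales with the amount of material, while heat loss depends on its surface and thickness. Half a gram with a single larva produces little heat and loses it quickly. These wells will stay close to incubator temperature, so the ordinary growth analysis applies.

1. Young larvae gain mass roughly in proportion to the mass they already have, so dW/dt = gW, where W is weight and g is relative growth rate.

2. Integrating between weighings gives ln(final weight / starting weight) = g × days elapsed. Growth in percent per day is therefore 100 × ln(final weight / starting weight) / 6. If growth slows with age, this is still the average relative rate over the interval.

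3. Calculate that rate from the mean larval weights of each plate. Since a whole plate receives one diet, the plate is the replicate, giving six values per diet.

4. Plot the eighteen values and check for similar spreads and roughly normal residuals. Compare the diets by one-way analysis of variance, which has 2 and 15 degrees of freedom here. Use Welch's version if the spreads clearly differ.

5. Report the diet means and their pairwise differences with Tukey confidence intervals, or Games–Howell intervals after Welch's test.

6. Give survival alongside growth, because the final weights describe only the larvae that lived.

The student can go ahead with the data she has and interpret any differences as effects of diet on individually reared larvae at 27 °C.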